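Boiled enzyme painted on a leaf can keep some beetle larvae alive when they lack that digestive enzyme themselves. It probably serves as accessible food, so comparing active enzyme with buffer exaggerates the value of catalysis.

Similarly, a reaction that builds ubiquitin chains can require a carrier protein even when that protein cannot carry ubiquitin. Nobody knows how it helps, but omitting it falsely suggests normal activity. Both omissions remove a substance along with its supposed function.

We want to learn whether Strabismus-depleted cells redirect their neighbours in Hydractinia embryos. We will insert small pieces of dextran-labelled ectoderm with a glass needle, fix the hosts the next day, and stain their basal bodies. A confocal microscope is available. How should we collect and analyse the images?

The transplant, like either protein, may act simply by being there, and the gene would get the credit. In the related Clytia, incompletely integrated grafts can become aboral poles that reorient distant cells, probably through strain or altered adhesion. Suspect this in Hydractinia too. Since it happens sporadically, a few clean controls cannot exclude it.

1. Prepare control grafts lacking only the knockdown.
2. Image cortical actin in three dimensions, without compression.
3. Before viewing polarity, flag protrusions, rosettes and rings of elongated cells. Analyse these separately.
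4. Record distance from the oral Wnt3 source, which masks nearby reversal in Clytia.
5. Compare all sides of unflagged grafts. In Clytia, core polarity knockdowns reverse aboral neighbours and spare oral and lateral ones.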